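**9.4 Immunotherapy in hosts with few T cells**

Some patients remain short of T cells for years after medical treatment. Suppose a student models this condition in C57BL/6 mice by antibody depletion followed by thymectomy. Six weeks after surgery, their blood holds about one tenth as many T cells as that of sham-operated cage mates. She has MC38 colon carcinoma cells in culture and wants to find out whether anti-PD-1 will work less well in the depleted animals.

Most people would give the antibody as soon as tumors appear. Yet even a small T-cell pool can control just-palpable MC38, so both hosts may respond. An informative experiment must strain the depleted host while still allowing controls to benefit.

Begin by piloting anti-PD-1 alone against isotype in both hosts at several volumes, including 100–200 mm³. Whether normal mice respond in that range varies between laboratories. Keep any setting that distinguishes the hosts.

When advanced tumors resist even in controls, give chemoradiotherapy first. At 100–150 mm³, randomize within host and give every arm 12 Gy locally with 4 mg/kg intraperitoneal cisplatin. Administer anti-PD-1 or isotype (10 mg/kg intraperitoneally) two, five and eight days afterward. Antigen release probably makes lymph-node expansion the limiting step, allowing benefit in controls but not in severely lymphopenic mice. Test the host × treatment × time term in a mixed model of log volume.

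This approach rests on sparse evidence. Confirm in a pilot that blockade adds benefit in your shams, and restrict conclusions to blockade after chemoradiotherapy.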